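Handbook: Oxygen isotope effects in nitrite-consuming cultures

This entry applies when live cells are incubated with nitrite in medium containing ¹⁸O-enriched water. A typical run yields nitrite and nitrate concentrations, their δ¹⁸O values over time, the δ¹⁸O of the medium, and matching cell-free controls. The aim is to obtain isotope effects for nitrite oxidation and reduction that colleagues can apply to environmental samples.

1. Fit every bottle on its own before combining anything, using triplicates of about four waters (unlabelled, +25, +55 and +110‰) with each cell batch spread across them. When cells rapidly exchange oxygen between nitrite and water, the label magnifies model errors, which the fitted effects absorb. A joint fit conceals this, and two extremes cannot distinguish trend from scatter.

2. Graph all parameters against water δ¹⁸O, and pool only if they are flat, because true isotope effects are independent of the label. Include E = ⅔εoxidation + ⅓εwater, the combined effect on new nitrate. It is better constrained than its parts, but can still shift by several per mil.

3. If anything slopes, refit at a series of fixed exchange rates shared by all bottles. This tests whether the rate alone explains the slope. Unmodelled exchange is the likely cause, but that is unconfirmed.

4. Report surviving drift as model uncertainty. For environmental use, favour near-natural bottles, where errors are magnified least. Test the whole range too, since those bottles may also be biased.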